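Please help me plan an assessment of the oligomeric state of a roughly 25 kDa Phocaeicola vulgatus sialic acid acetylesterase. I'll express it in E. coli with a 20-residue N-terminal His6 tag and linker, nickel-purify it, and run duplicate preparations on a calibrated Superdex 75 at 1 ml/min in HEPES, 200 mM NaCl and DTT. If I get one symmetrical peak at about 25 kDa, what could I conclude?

A Superdex calibration is built on compact, soluble, globular proteins. It converts hydrodynamic size into mass on the assumption that your protein has a similar shape and does not stick to the matrix. A small bacterial esterase of this kind is very likely a compact, single-domain α/β protein, so it should resemble those standards well. The tag and linker add roughly 2 kDa and a little flexible bulk. That puts a monomer at about 25–27 kDa and a dimer at about 50–54 kDa, which Superdex 75 readily distinguishes.

Shape is the usual worry, but an extended protein elutes early and looks heavier. That could make a monomer resemble a dimer, whereas your peak is already at the monomer position. A dimer could not plausibly be compact enough to appear half its mass.

A dimer could elute late if it interacted with the column, which deserves a thought for a carbohydrate-active enzyme on a dextran–agarose matrix. However, this enzyme recognises acetylated sialic acids, which the matrix lacks, and 200 mM NaCl suppresses most ionic adsorption. Retention would also have to shift the peak almost exactly to the monomer position without causing tailing, which is unlikely.

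Finally, the sample is diluted several-fold during the run, so a weak oligomer could dissociate. This limits the conclusion to the concentrations tested, so record your loading concentration. Also check that 1 ml/min suits your column format, and run the standards under the same conditions.

With one symmetrical peak at about 25 kDa in both preparations, you could conclude that the tagged esterase is predominantly monomeric in this buffer at the concentration tested, with no detectable stable higher oligomer. Report the mass as an apparent one. You would need SEC-MALS or tag removal only to claim an absolute mass or extend the result firmly to the untagged protein.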